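Prion immunoblots are meant to reveal contamination, recognised by protein that survives digestion and shifts to a smaller size. Protein dried on steel can survive without shifting, possibly because attachment shields it. Insisting on the shift misses contaminated surfaces.

Light-activated drug analogues mark binding sites, which are usually accepted only if excess drug blocks the marking. With weak, greasy drugs, real sites can fail, possibly because the analogue binds more tightly.

Both tests make a common trait compulsory, and so lose the true cases without it.

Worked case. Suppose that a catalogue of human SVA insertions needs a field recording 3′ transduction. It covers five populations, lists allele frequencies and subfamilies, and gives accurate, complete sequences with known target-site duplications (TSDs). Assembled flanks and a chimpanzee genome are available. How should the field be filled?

The tempting requirements are a length of 30 bp and a single genomic match. Like the shift and the blocking, these describe only some positives, so true carriers would be entered as negative.

An SVA transduction can be as little as 9 bp, often the source's TSD alone. Compare short extras with candidate sources and their flanks, calling those that match from the first base after the source's tail. Use unrelated SVA flanks to gauge chance matches. Longer segments may recur in sibling insertions, so eliminate hits followed by poly(A) or bracketed with an SVA by one TSD pair. Assign the origin to the remaining locus, which is usually present in chimpanzee.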